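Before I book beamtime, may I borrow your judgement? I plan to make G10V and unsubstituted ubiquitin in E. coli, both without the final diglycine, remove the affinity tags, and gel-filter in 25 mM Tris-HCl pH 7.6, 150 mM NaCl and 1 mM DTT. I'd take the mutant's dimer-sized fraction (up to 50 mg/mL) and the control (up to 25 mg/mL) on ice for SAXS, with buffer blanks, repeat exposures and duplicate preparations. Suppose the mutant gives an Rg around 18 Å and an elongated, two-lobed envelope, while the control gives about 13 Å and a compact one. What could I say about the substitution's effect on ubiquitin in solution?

Your numbers can be checked against simple geometry. An Rg of 13 Å fits monomeric ubiquitin, and two such lobes with centres about 25 Å apart give roughly 18 Å, as expected for two touching ubiquitin folds.

I would consider whether concentration itself creates the pair, since 50 mg/mL is roughly 6 mM in chains and twice your control's maximum. Ubiquitin can associate weakly at millimolar levels. However, to explain your result, that association would have to make the mutant mostly dimeric while the control stayed essentially monomeric, which a twofold concentration difference cannot do. Your mutant also already runs as a dimer during gel filtration, where dilution separates weak complexes. Interparticle interference could still shift Rg by roughly an ångström or two, but is unlikely to produce both a 5 Å gap and a second lobe. A short dilution series will give you the limiting Rg, and I(0) divided by mass concentration should be about twice the control's.

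The other consideration is that you selected the dimer fraction, so its scattering describes that species. The proportion of mutant that forms dimers must come from the whole chromatogram, and need not reflect equilibrium.

I would book the time. With those results, you could say that G10V promotes formation of an isolable, elongated, two-lobed dimer in solution, in a buffer where unsubstituted ubiquitin is a compact monomer. That shape is compatible with domain swapping, although establishing strand exchange would require higher-resolution evidence.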